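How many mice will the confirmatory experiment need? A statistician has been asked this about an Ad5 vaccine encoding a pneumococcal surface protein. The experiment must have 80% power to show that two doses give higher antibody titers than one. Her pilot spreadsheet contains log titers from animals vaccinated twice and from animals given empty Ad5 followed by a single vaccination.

Sample size depends on the inverse square of the expected effect, so first derive what the pilot measures.

Write B for the mean log titer after buffer and then vaccine. An earlier encounter with Ad5 shifts this by v, giving the empty-vector mean C = B + v. Including antigen in that encounter adds s, giving A = B + v + s.

Two doses thus beat one by d = A − B = v + s, whereas the pilot supplies only A − C = s. Because immunity to Ad5 usually hampers the later vaccination, v tends to be negative and s exceeds d.

For standard deviation σ and a two-sided 5% test, each group needs roughly n = 16σ²/d² mice. If s were twice d, using it would provide only a quarter of the animals required.

She should run a pilot containing A, B and C together, then calculate n from A − B. Borrowing v is unsafe, since published findings are mixed and antibodies occasionally increase, as against Friend virus antigens. She should check C − B with its confidence interval, and do so afresh for T cells and protection if they become endpoints.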